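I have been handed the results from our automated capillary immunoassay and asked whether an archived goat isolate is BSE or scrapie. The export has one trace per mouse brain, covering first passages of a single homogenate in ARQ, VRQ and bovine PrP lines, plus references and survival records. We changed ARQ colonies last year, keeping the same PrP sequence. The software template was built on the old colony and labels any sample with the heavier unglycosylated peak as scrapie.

Each peak comes from PrP that a mouse misfolded, so it reflects the recipient as well as the isolate. Capillaries cannot remove that influence. BSE can give the heavier, 21K-type fragment, and uniform results in our old colony predict little about the new one.

I will ignore the automatic labels and count light, heavy and mixed traces against each line's own references.

The main comparison is transmission efficiency, which is the fraction positive times a survival score, omitting negatives lost before day 100. Mean survival of positives scores 1.00 under 200 days, then 0.83, 0.67, 0.50 and 0.33 for successive hundred-day intervals, and 0.17 from day 600. A VRQ value below both the ARQ and bovine values points to BSE.

I also need individual blots, particularly from bovine PrP mice, where heavy diglycosylation separates BSE from scrapie-derived 19K. I can exclude BSE only if both kinds of evidence favour scrapie. Disagreement or uniformly weak transmission leaves it unresolved. This rule has slender support, so I will first test it on our references.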